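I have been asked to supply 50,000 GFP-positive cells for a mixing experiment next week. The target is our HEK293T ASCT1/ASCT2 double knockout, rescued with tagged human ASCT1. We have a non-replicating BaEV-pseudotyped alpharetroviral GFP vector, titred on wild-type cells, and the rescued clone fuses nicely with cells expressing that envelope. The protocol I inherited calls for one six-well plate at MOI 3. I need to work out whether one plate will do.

I cannot rely on the fusion, because cells can fuse well through a receptor that barely admits particles. Our titre mainly reports ASCT2 entry. With human ASCT1 alone, I should expect something like one positive per thousand cells at this dose. That is a rough guide from very few clones, so I need my own measurement.

I will try MOIs of 1, 3 and 10 on the rescued clone, wild-type cells and the unrescued knockout, all handled identically. I will collect about 100 positives per rescued sample and subtract the knockout background to get the fraction f.

The number to sort is 50,000/(f × recovery). If f is 0.001 and I recover half, that is 100 million cells, far more than one plate holds. Spinoculation would buy only severalfold and could also raise the background.

Since the cells only need to be green, I will first ask for a VSV-G version of the vector. If the mixing experiment is brief, a tracking dye may be enough.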